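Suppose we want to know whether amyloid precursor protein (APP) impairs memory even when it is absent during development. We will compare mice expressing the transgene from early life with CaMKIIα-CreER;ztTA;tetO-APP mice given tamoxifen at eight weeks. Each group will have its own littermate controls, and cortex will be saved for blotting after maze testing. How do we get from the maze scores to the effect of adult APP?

The usual calculation subtracts control scores from induced scores, but it treats receiving tamoxifen as equivalent to making APP. Those events are separated by a chain: CreER excises a stop cassette, the converter allele supplies tTA, and tTA drives tetO-APP. With tamoxifen exposure matched,

score difference = effect of the APP actually produced + noise.

With this driver, ztTA produces no detectable human APP in young adult cortex, for unknown reasons and despite its stronger published reporter results. Normal memory could therefore be misread as proof that APP acts only during development.

To make the first term meaningful, substitute ROSA-LNL-tTA, which brings total APP to two to three times endogenous in cortex and hippocampus. Before breeding the maze cohort, blot about four induced and four uninduced triple transgenics, harvested 14 days after injections begin, alongside positive and nontransgenic lysates. Detect human APP with 6E10 and total APP with Y188, then calculate

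fold expression = (total APP/GAPDH) ÷ mean nontransgenic ratio.

Once expression is sufficient and depends on tamoxifen, expand that cross and compare the early and adult deficits.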